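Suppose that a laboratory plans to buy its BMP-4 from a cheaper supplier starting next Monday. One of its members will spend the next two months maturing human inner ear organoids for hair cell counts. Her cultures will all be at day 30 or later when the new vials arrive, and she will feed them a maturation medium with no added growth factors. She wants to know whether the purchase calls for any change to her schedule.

A change of BMP-4 supplier matters when the protein is used to begin otic induction. In human inner ear organoids, a day 0 dose that serves several healthy lines may need to move, reportedly by up to sixteenfold, when the lot is replaced. Anyone starting cultures with a new lot should therefore run a dose series and look for an outer epithelium about 36 µm thick on day 3. Since laboratories differ in their results, that choice is then checked by staining for otic vesicles on day 21.

These organoids, however, will be a month past induction, and their medium contains no added BMP-4. The new protein will never touch them. Whether it is stronger than the old material, weaker or just the same, it cannot alter her hair cell counts. A titration would use weeks of work to choose a dose that this experiment does not need.

She should keep her feeding schedule, mature the organoids for the full two months and count the hair cells as planned.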